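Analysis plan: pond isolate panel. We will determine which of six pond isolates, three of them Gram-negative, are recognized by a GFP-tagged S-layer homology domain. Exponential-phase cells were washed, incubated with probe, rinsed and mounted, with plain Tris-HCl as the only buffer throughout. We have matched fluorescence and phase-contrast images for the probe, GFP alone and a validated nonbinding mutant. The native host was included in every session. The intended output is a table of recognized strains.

Each strain will be scored directly from the existing images. Dark cells would be ambiguous if they had been examined only after EDTA treatment, which can remove surface ligands by releasing lipopolysaccharide or disrupting S-layers. These cells were handled in Tris alone, so they already represent untreated surfaces and no additional condition is needed.

After confirming host labeling, we will select intact cells by phase contrast. Strains labeled above both controls will be listed as recognized. The rest, including any Gram-negatives, will be reported as showing no detectable binding under these conditions.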